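# Checking ESX-5 mutants for background defects

Viable ESX-5 core mutants of *Mycobacterium tuberculosis* can be hypersensitive to ampicillin plus clavulanic acid, even after complementation, while still making the envelope lipid phthiocerol dimycocerosate (PDIM). Checking only for PDIM passes these strains, so you risk blaming ESX-5 for a background defect.

In *M. marinum*, permeabilizing the envelope by disrupting PDIM synthesis or adding the porin MspA permits otherwise lethal ESX-5 deletions. A leaky outer membrane is also a possible explanation in *M. tuberculosis*, although altered beta-lactamase activity or peptidoglycan could produce the same hypersensitivity.

## Procedure

Drug plates can flag strains that PDIM chromatography passes, for the cost of a few plates and one incubation. They do not identify the defect.

1. Grow the immediate parent, mutant and complemented mutant to an OD600 of 1.0. Verify that complementation restores ESX-5 secretion, for example of PE_PGRS proteins.
2. Spot 5 µl of each, undiluted and diluted 10-fold and 100-fold, on 7H10 agar with and without 30 µg/ml each of ampicillin and clavulanic acid. Without clavulanic acid, the native beta-lactamase could mask a leak.
3. Incubate triplicate plates and compare growth. The parent should tolerate the drugs, and a known leaky control should not.
4. If all three strains tolerate the drugs, confirm that the gene is inactive. If only the mutant is hypersensitive, attribute that to the mutation. If the complemented strain is hypersensitive too, treat the background as defective.

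If your conclusion depends on a leak, check ethidium bromide uptake. A workable *M. marinum* recipe is 20 µM for 60 minutes at room temperature, followed by flow cytometry. Higher uptake than in the parent supports a leak, while normal uptake leaves the cause open.

## Where this applies

The evidence for unexplained hypersensitivity is thin and comes from transposon mutants of CDC1551. Its frequency in other lineages or in targeted deletions isn't established, and other species may need a different dose. By default, run the plates on any unexpectedly viable ESX-5 core mutant before virulence, uptake or drug studies.

In any organism, recovering mutants in an essential gene favors suppressors, and finding one lipid cannot prove that a barrier is intact.

PDIM chromatography remains the right test for whether a stock has lost PDIM. Ordinary complementation reasoning also holds in a matched background, so compare deliberately permeabilized mutants with an equally permeabilized parent.

If the complemented strain tolerates the drugs like the parent, proceed with the usual PDIM and complementation controls. If it stays hypersensitive, sequence or rebuild the mutant, and meanwhile credit the gene only with phenotypes that complementation reverses.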